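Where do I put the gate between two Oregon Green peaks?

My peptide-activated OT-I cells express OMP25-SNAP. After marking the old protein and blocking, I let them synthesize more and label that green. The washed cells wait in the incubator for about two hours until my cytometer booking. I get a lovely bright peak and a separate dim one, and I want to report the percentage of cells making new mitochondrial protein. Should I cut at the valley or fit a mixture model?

Best answer: Either gate would largely count cells that kept their label. Almost all activated CD8+ T cells start out green. Two warm hours lets a subset send much of that protein to lysosomes by autophagy, producing a dim peak. Even the customary 30-minute washout can bias the comparison.

Schedule labeling to finish just before your booking. Wash two or three times in cold buffer, spinning five minutes at 4°C, and run the cells directly from ice. Confirm that they are clearly brighter than tag-negative and freshly blocked cells, adding washes if needed. This is your best available measure of synthesis.

To explain the second peak, put aliquots back at 37°C with 20 nM bafilomycin A or vehicle, added right after labeling, and sample at 30, 60 and 120 minutes. Within division and old-label gates, subtract the time-matched tag-negative median from the green median, then divide by the corrected starting value to obtain retention. If the peak develops during incubation and bafilomycin shrinks it, report it as clearance.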